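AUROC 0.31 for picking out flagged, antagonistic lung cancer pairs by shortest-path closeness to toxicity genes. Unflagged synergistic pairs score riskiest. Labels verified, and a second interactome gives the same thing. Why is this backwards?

That direction is expected. Unflagged synergistic cancer pairs tend to lie closer than flagged antagonistic ones to both disease and toxicity genes, so closeness shouldn't be read as risk. Connectivity is a plausible but unproven reason: hubs such as EGFR or SRC sit close to almost any gene set, and having more targets shortens minimum distances. Interactomes share these biases, so a second would agree.

The quickest test is to replace the toxicity genes with random sets matched for size and degree. If AUROC stays near 0.31, the signal isn't about toxicity. Rescore each pair as a z-score against 1,000 randomizations matching both targets and toxicity genes, using mean nearest-gene distance, though the inversion may persist.

If only the real genes give the inversion, they probably overlap lung cancer survival pathways, so closeness tracks efficacy. Adjust for proximity to lung cancer genes and use narrower, organ-specific lists.

To separate the signals better, run a random walk with restart (probability 0.5) from each pair's pooled targets. Rank the non-seed genes, keep those above the curve's elbow, and run positive-tailed fgsea against separate disease and toxicity sets. Flagged antagonistic pairs tend to score higher for general toxicity and liver injury, but cardiotoxicity and neurotoxicity can stay reversed.

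Your labels, though correct, also combine two outcomes. Antagonism doesn't imply toxicity, and warnings often reflect drug metabolism, which target distance misses. Evaluate flags and synergy separately, setting pharmacokinetic warnings aside. Before rerunning, confirm that shorter distance means higher risk in your ROC call, and bootstrap by drug, since a few recurring drugs could drive the result.

Don't flip the score to claim 0.69, because that keeps the confounding. If neither method beats chance, use overlapping label toxicities and known off-target activity instead.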